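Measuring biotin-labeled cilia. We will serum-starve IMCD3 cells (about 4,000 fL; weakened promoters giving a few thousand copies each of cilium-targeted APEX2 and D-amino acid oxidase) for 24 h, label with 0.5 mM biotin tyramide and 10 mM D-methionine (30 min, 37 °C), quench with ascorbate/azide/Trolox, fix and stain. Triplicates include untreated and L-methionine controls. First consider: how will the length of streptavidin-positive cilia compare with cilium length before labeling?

Labeled cells differ from untreated and L-methionine controls in making peroxide for 30 minutes, and oxidative stress can shorten cilia. As a rough estimate, 3,000 oxidase molecules turning over 100 times per second produce 300,000 molecules per second, or about 0.1 µM per second in 4,000 fL. Cellular peroxidases clear peroxide in well under a second, so the cell-wide increase should be only nanomolar to tens of nanomolar. Levels will be higher inside the cilium, but APEX2 consumption and rapid escape from such a thin structure limit accumulation. Stress sufficient to drive resorption would probably require far higher expression.

The measurement also differs, because unlabeled cilia have no streptavidin signal and need another marker. A mismatch would arise if biotin covered only part of the shaft, but an enzyme distributed along the cilium should label its full length, and the short-lived radicals spread too little to add appreciably to a structure several micrometres long.

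Streptavidin-positive cilia should therefore be essentially the same length as cilia before labeling. The cleanest comparison uses the same independent marker, such as ARL13B, in all three conditions, with untreated cells representing the starting length and streptavidin identifying the labeled cilia.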